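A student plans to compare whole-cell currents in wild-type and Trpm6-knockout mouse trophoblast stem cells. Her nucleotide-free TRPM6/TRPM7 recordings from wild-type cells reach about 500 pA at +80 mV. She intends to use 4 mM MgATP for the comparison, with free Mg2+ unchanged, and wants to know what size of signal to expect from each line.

What wild-type amplitude should she expect?

She should expect about 200 pA. The remaining fraction is 1 / (1 + ([MgATP]/IC50)^1.8), or 40% with the native IC50 of 3.2 mM.

Why won't TRPM6 preserve all 500 pA?

Complete insensitivity is reported for overexpressed heteromers. Native TRPM6 only about doubles the IC50, so even wild-type cells keep just 30% at 5 mM.

What should the knockout retain?

With an IC50 of 1.5 mM and the same slope, it should keep roughly 15% of its own, smaller, nucleotide-free current. She should check both estimates in a pilot.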